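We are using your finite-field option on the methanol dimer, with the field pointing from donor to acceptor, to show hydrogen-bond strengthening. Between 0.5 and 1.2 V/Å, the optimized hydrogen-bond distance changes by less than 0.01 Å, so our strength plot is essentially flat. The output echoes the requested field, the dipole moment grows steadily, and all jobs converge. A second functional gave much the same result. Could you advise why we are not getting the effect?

You may already have the effect, because distance is a poor measure of strength in a field. The field can polarize the donor bond and strengthen binding while the contact barely shortens. The water dimer behaves this way, and methanol may too, so check the energies.

Plot E(donor) + E(acceptor) − E(dimer), optimizing each monomer in the same field with its dipole aligned. Zero-field monomers would count their own stabilization as binding. Support this with the donor OH red shift, using the monomer's shift as a control. Near 0.5 V/Å, the stretch can shift without stronger binding, so trust the energy.

If the OH length doesn't respond either, check for frozen coordinates or optimizations that stop immediately. Then, at 1.2 V/Å, compare the analytic force along the hydrogen bond with a finite difference of energies, displacing one monomer by ±0.005 Å. Disagreement suggests a missing field term in the gradient, so please send us that input and output. If they agree, tighten convergence, disable automatic reorientation and check that the final bond still lies along the field. Single-point scans of the separation will locate the minimum without gradients.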